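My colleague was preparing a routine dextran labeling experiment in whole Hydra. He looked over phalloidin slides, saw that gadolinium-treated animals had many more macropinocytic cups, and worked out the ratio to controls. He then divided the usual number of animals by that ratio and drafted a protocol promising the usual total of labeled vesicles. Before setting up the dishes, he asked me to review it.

The draft would overstate the vesicle yield by roughly the ratio he divided by. With a k-fold cut in animals, he should expect about 1/k of his target.

Phalloidin shows cups present at one moment, including any that are stalled or will never close. Retained dextran reports completed engulfment. In intact Hydra, 50 µM GdCl3 markedly raises cup numbers, yet gives no detectable increase in filled vesicles after a 20-minute pulse. The cause is unsettled, and the evidence is too limited to exclude a modest change.

He should divide his vesicle target by the control vesicles per animal, for the same imaged area, and assign that many animals to each group. To justify fewer, he needs a gain in a dextran pilot with at least three independent preparations of about ten animals per condition. He should pulse the groups in parallel, wash, relax them in 2% urethane and image at once, since urethane is cytotoxic. Animals should be analyzed within preparations, and yield checked again in the first treated batch.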